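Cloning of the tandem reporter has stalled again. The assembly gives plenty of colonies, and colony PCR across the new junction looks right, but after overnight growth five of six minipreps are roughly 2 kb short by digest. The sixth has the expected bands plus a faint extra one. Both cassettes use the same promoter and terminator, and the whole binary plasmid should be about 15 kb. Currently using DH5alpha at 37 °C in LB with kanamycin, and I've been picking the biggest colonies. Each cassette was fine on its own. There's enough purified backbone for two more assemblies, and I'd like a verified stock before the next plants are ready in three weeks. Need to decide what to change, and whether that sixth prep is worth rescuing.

This looks like recombination between the repeated promoters or terminators, deleting one cassette. Deleted clones grow faster, so picking big colonies favours them, and junction PCR can pass on a mixed colony or leftover assembly DNA.

The sixth prep is worth rescuing, as it is probably mostly correct with some deleted plasmid. Transform about 1 ng into NEB Stable or Stbl3, and do the recovery, plating and culture at 30 °C. Pick eight to twelve small colonies, allowing up to two days for them to appear, and harvest cultures before saturation. Freeze glycerol stocks from those same cultures, digest, and send two clean preps for whole-plasmid sequencing, checking the read lengths for a shorter species. Including one short prep will confirm where the deletion lies.

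Order parts now for a fallback with a different promoter and terminator on one cassette, and save your backbone for that. If the rescue gives nothing clean within a week, build it. If the promoters must match, change the terminator and place the cassettes in opposite orientations, with a spacer between the promoters.

Recheck the plasmid once it is in Agrobacterium, where it can delete again. The recA-deficient strain AGL1 helps if it suits your plants. For transient expression, co-infiltrating your two working single-cassette constructs would also meet the deadline.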